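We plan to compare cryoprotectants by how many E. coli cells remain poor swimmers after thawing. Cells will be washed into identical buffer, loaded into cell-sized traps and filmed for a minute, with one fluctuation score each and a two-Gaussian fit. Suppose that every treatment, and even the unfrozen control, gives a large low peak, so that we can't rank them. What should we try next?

Leftover cryoprotectant could slow cells by thickening the medium, but your wash takes care of that.

Look instead at the assumption that a low average marks a damaged individual. When healthy individuals also have long quiet periods, a short measurement lumps them together with the impaired ones. That creates a background in every sample, against which real differences are hard to see.

In your traps, good swimmers switch between vigorous motion and slow spells, possibly because walls interfere with bundling their flagella. This would help to explain a low peak without any freezing. You would overestimate damage, and might decide that the protectants are equivalent when they aren't. More replicates wouldn't remove that background.

Try counting the cells that stay slow, apart from the time that cells spend slow. Extend the videos to several minutes, and include dead and nonmotile controls under the same flow. Calculate each trap's intensity standard deviation over a sliding 5-second window, relative to an empty trap. If the pooled windows are bimodal, with cells weighted equally, put the threshold where the two weighted Gaussians intersect.

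Start by calling a cell persistently slow if over 90% of its windows fall below threshold, and vary that cutoff, since it is untested. State how many such cells are indistinguishable from the nonmotile controls. If temporary spells were the problem, the slow fraction in the unfrozen sample should shrink. Check on truncated videos that it has stopped falling with duration, and then rank the protectants by their persistently slow fractions at equal observation times.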